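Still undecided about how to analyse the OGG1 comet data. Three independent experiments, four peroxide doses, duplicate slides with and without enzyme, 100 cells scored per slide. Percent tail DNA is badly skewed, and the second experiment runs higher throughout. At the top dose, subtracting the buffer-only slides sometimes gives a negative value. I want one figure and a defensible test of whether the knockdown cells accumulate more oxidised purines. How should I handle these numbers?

Treat the experiment as your replicate, so n is three. Take the median percent tail DNA for each slide, average the duplicate slides, then subtract buffer-only from OGG1-treated for each cell line, dose and experiment. Keep the negative values, since setting them to zero biases the result upwards.

Fit those net values with cell line, dose and their interaction, plus experiment as a block, which absorbs the higher second run. Make the overall knockdown effect your primary test and report its 95% confidence interval. The interaction asks whether the difference changes with dose. If each line was split across doses from one culture per experiment, include that culture as a random effect. A simpler, defensible equivalent for the primary test is to average net damage across doses and run a paired t-test on the three pairs, although power will be limited.

Check the top dose before testing. If buffer-only tails are already very large, the assay is near saturation and cannot reveal extra OGG1 sites. In that case, show the dose but exclude it from the test, stating why and applying the rule to both lines.

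For the figure, plot net OGG1-sensitive damage against dose, with one colour per line, a different symbol per experiment and lines through the means. Add a small panel of buffer-only values so readers can judge saturation themselves.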